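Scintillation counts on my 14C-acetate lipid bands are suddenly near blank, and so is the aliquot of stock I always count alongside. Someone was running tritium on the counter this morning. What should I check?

Check whether the counter is still on the tritium protocol, including the flag or clip on your rack. Your stock dropped too, which points to the counting, and a tritium window misses much of the 14C signal. Select 14C, or an open window, and recount the same vials alongside the sealed 14C standard.

If the standard still reads low, check rack positions and have the counter's calibration checked. If it reads correctly but your vials don't, look at the quench indicator and confirm that they contain the right cocktail, then count a fresh stock aliquot in fresh cocktail. If that is also blank, suspect the stock or its dilution.

Keep the band vials, since a recount will probably rescue the experiment.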